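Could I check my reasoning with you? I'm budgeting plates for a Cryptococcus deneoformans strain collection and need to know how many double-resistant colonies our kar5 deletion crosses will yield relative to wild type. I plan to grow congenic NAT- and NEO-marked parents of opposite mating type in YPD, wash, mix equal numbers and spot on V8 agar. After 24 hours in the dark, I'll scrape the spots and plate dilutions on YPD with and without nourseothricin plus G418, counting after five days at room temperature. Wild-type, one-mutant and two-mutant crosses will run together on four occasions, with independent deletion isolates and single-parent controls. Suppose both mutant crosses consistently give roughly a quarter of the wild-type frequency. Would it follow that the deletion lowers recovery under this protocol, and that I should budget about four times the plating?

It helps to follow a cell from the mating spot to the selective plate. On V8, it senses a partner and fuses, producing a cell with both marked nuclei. That cell must then survive plating and grow while keeping both markers. Kar5 acts in nuclear fusion, so its loss could reduce outgrowth even when cells fuse normally. Does it matter which step loses the colonies? It would if you reported the counts as cell fusion efficiency, which is where this assay misleads. You are budgeting plates, however, and a loss at either step costs you a colony all the same.

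A consistent quarter of the wild-type frequency would support saying that the deletion lowers recovery under this protocol. Congenic parents and independent deletion isolates make a stray mutation unlikely, and single-parent plates would reveal background resistance. It would not show that the cells fuse poorly, or guarantee the same ratio in other strains or conditions, but you claim neither.

Go ahead as planned and, given that result, budget about four times as many plates at the same cell density for both mutant crosses.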